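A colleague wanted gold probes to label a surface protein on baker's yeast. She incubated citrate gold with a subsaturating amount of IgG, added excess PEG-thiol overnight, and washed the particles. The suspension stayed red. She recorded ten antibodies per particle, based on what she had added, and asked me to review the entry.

Merely adsorbed antibody can become undetectable after overnight backfilling with excess thiol and washing, probably through displacement. Adding it first with room to spare does not secure it, and red color shows only that the gold is dispersed.

She should first couple the IgG to orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per antibody, then add gold, backfill, and wash. With that sulfur anchor, roughly half should remain. Because findings vary between laboratories, she should strip both preparations with DTT and hot SDS and compare their protein on a gel against standards.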